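A hasty reader would call a malaria parasite's transport protein unimportant if depleting it, by withdrawing a drug, changed nothing. Yet engineered controls kept on the drug can already transport poorly, possibly because expression is never fully restored.

Similarly, an anti-infective can look feeble beside its solvent control. Mixtures of DMSO and polyethylene glycol can themselves curb bacteria and inflammation in mice, leaving the drug less disease to treat. Both controls have already moved in the direction being tested.

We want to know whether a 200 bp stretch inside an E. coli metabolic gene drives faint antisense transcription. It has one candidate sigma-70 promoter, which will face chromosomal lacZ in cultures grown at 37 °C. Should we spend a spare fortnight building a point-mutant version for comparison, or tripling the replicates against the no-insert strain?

Like those controls, the no-insert strain supplies some of the outcome being sought. It can express more lacZ than an insert's true background, although nobody has established why. An antisense promoter might only bring the total level with it, and so go unrecorded.

Build the mutant, since replication would only measure the wrong baseline more precisely. Replace the thymine at −7 of the −10 element with adenine, leaving length and junctions alone. Assay all three strains together, and take intact minus mutant as the activity. A reproducible positive difference counts even when the intact fusion equals the no-insert strain, whereas that equality alone leaves the question open.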